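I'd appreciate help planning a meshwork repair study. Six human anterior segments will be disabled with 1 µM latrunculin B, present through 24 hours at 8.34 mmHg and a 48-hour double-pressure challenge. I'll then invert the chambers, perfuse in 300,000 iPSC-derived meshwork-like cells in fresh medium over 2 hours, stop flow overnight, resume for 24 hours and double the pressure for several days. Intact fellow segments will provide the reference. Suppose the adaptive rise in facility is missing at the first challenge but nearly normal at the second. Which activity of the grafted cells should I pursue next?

Latrunculin B binds actin monomers reversibly, so meshwork cells lose their stress fibres and relax but generally stay alive and in place. Once the drug is removed, they rebuild their actin within hours, and its effect on outflow largely fades over hours to a few days. It also raises facility by itself, which may leave little room for a further rise during your first challenge.

Your fresh medium starts washing the drug out just as the graft goes in. Could handling and recovery time then restore the response without any added cells? Here they very plausibly could. The resident cells get an overnight pause and 24 hours of drug-free perfusion before the second challenge, then several more days during it. A missing response followed by a nearly normal one is what I would expect from washout alone. Intact fellow segments show what normal looks like, but cannot separate that recovery from rescue.

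I would not pursue any activity of the grafted cells yet. First treat both segments of each pair with latrunculin, then give one cells and the other cell-free medium, with identical inversion, flow stoppage and timing. The sham will probably recover too. If it does, switch to a lasting injury, such as partial cell depletion with saponin, and confirm that sham segments stay unresponsive. Graft mechanisms such as matrix turnover become worth studying once grafted segments outperform those shams.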